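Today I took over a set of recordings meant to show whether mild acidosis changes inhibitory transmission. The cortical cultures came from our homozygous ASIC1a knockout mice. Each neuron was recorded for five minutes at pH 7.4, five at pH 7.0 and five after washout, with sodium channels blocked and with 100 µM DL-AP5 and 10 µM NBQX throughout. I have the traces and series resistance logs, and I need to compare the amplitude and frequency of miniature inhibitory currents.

I want to be satisfied with the bath before I start detecting events. DL-AP5 causes trouble at about pH 6.6–7.2 in cells carrying ASIC1a, because the L-isomer potentiates that channel much as glutamate does. In such cells I would want pure D-AP5 and a control with the channel inhibited. These neurons are knockouts, however, so there is no ASIC1a to potentiate. I can treat the racemate as the NMDA receptor blocker it was meant to be and use the recordings as they stand.

I will exclude cells whose series resistance drifted by more than 20 percent, then apply one detection threshold to the final three minutes of each period, with the labels hidden. For each neuron, I will calculate event frequency and median amplitude and subtract its baseline values from those at pH 7.0. The washout period will help me distinguish a reversible response from rundown.

I will report the paired changes with confidence intervals, allowing for cells that share a culture, as the effect of mild acidosis in this genotype.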